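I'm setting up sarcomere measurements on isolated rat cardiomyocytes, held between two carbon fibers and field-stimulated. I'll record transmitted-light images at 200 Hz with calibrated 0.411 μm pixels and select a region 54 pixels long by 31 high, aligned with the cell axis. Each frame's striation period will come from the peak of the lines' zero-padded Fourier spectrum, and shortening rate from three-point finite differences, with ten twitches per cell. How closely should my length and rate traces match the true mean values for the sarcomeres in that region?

Your region is 22.2 μm long, so it holds only about twelve sarcomeres at 1.8 μm. Sampling is adequate, but the lines end abruptly, and leakage from the negative-frequency peak shifts the peak you measure. Zero-padding does not remove this. Even with the background subtracted, I estimate a bias of roughly ±3 nm, depending on where the stripes meet the edges. Averaging 31 lines helps little when they share the same phase.

That is small beside a shortening of about 200 nm, but the bias oscillates as the stripes move, completing a cycle for about every 0.9 μm of travel. If sarcomeres shorten at 2 μm/s, stripes could readily cross the edges at 10 to 30 μm/s. The resulting ripple is roughly 10 to 35 Hz, which three-point differences at 200 Hz pass almost intact. It gives rate errors of roughly 0.2 to 0.6 μm/s. Because the motion repeats with each beat, averaging ten twitches will largely preserve it.

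The spectral grid also matters. Padding to 1,024 points gives length steps of about 8 nm, or rate steps near 0.8 μm/s, unless you interpolate the peak.

With interpolation, expect length to match within a few nanometers, but instantaneous rate to be wrong by roughly 10 to 30% of its peak, possibly with false shoulders or double peaks. Subtract the background, apply a Hann window before padding, and lengthen the region if possible. The window weights central sarcomeres more heavily, so check the remaining error on synthetic stripes that both shorten and translate.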